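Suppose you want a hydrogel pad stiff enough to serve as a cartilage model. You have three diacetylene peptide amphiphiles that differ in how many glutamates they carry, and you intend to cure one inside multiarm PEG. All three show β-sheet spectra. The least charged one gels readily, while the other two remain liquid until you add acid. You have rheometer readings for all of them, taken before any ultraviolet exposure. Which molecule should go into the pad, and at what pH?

You cannot tell yet, because everything you have measured describes assembly. Many of you will pick the ready gelator, or acidify the others, on the grounds that the monomers must be aligned. But diacetylenes seem to need one particular alignment. Taking away charge can make a stronger gel that reacts less, while a pourable solution may be full of fibers that react very well.

So dissolve each candidate in plain water, add no salt, and begin at pH 7. Bracket that with pH 5 and pH 9. Put samples of about 5 millimolar under the lamp and follow their spectra from half a minute out to an hour. Integrate from 400 to 700 nanometers. That is your polymer score, and you use it to pick the molecule and fine-tune the pH. Look also at absorbance at 640 divided by absorbance at 530, which is high for the ordered blue form. Neither tells you what fraction has reacted.

Only now do you build the pad. Bring each solution to your chosen pH, and combine them to give 50 millimolar amphiphile in 10 percent PEG. Add the cross-linker at the end. Your fibers are negative, so try a positive linker, which may slow the reaction slightly yet give several times the stiffness. Let the pad set, cover it with mineral oil, and irradiate. For how long? Use the time at which your most sluggish sample stops stiffening, perhaps three quarters of an hour under strong 365 nanometer light.

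To see what curing bought you, compare moduli before and afterward at 1 hertz and 0.1 percent strain, and include a control that cannot polymerize. Then test after a day in buffered saline, where you might keep only a quarter of the stiffness.

Remember that the packing argument is an inference, and the pH evidence is slim. Cationic peptides especially may peak elsewhere. Rescreen whenever the sequence, salts or lamp change.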